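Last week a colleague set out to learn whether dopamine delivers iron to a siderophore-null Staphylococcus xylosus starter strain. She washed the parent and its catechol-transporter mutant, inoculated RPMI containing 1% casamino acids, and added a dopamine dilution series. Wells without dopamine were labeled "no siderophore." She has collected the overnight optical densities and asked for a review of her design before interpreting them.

The weak point is the label on those control wells. Commercial casamino acids can include catechol-like compounds that carry iron through the very transporter she deleted. The parent may therefore thrive with nothing added while the mutant fails. Dopamine would seem to do little, and the mutant would seem generally sick. The responsible molecule and its prevalence among suppliers are unsettled, so she should examine her own bottle.

First, she should grow washed cells of both strains without dopamine in four media: RPMI, RPMI with casamino acids, and each with about 20 µM FeCl₃. If the supplement favors the parent and iron removes the difference, a hidden carrier is likely, and she should confirm by complementing the transporter. If the mutant still lags with iron, she should look for another defect.

Next, she should move to plain RPMI if it gives adequate growth with iron. Otherwise, she can add filter-sterilized purified amino acids, covering any auxotrophies, at the lowest level that gives good iron-replete growth. That replacement needs the same checks. Chelex is no dependable shortcut, because it removes metals and may leave organic ligands behind.

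If she must keep casamino acids, she should reserve one lot and titrate an iron-withholding agent until the parent stops growing unaided but still responds to a known usable catechol. A starting range is 0.05–0.2% heat-inactivated horse serum, with 50–200 µM norepinephrine for rescue. Each new lot or organism needs a fresh titration. She should also keep the medium from turning acidic, since ferrous iron uptake can then bypass the transporter.

She can repeat the dopamine series once both strains grow poorly without ligand, both grow with excess iron, and the known catechol rescues only the parent. For each strain, the gain is blank-corrected OD with dopamine minus blank-corrected OD without it. She can credit the transporter if that gain shrinks in the mutant and returns with complementation.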